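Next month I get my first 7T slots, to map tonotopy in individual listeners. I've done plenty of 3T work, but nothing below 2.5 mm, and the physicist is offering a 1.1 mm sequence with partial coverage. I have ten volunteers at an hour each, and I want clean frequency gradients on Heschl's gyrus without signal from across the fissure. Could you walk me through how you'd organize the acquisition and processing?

I'd take the 1.1 mm sequence, analyze each listener in native space, and do any smoothing on the cortical surface. Even a small volume kernel mixes Heschl's gyrus with the operculum across the fissure.

Angle the slab along the Sylvian fissure to cover both temporal planes with some margin. Allow about 10 minutes for setup and shimming, 10 for a 0.7 mm MP2RAGE, and 32 for four functional runs, leaving time for reversed phase-encoding images and a whole-brain EPI to help registration. Ask about dielectric pads, since transmit field is often weak over the temporal lobes.

Present about eight log-spaced frequencies from 200 to 8000 Hz in randomized blocks of short tone bursts, with silent blocks and loudness matched through the actual earphones. A TR near 3 seconds, with half left silent for the tones, limits scanner masking. Ascending and descending sweeps are more efficient if you only need best frequency, but less useful for tuning width.

Remove the MP2RAGE background noise, run FreeSurfer at native resolution, and hand-check the pial surface where the banks touch. Combine motion and distortion correction into one resampling, use boundary-based registration, and inspect the surfaces over the mean EPI. Fit the GLM unsmoothed, sample the betas at about 20 to 60 percent of the way from white to pial, and smooth by 2 mm at most. Then estimate best frequency in sound-responsive vertices, looking for low frequencies on Heschl's gyrus flanked by high on both sides.

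Veins can still carry signal across the fissure, so exclude dark, high-variance voxels. If the opercular bank mirrors your map, recheck registration and sample deeper.

Make the first volunteer a pilot, and compare odd and even runs before scanning the rest. If the maps disagree, use fewer frequencies or move to 1.5 mm, which still resolves the main gradients.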